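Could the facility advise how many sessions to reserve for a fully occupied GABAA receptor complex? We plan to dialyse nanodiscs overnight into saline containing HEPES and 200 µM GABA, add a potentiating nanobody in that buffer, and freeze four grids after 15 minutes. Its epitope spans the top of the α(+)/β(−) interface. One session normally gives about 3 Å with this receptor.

Whenever a binder stabilises a state with closed ligand pockets, we check whether extra samples need scheduling. If it reaches the pockets' subunits while the sites are vacant, it may close them against later ligand. With this receptor, a potentiator given a head start can apparently shut the contacted β subunit's pocket from the opposite face, leaving it empty in saturating GABA.

That requires an unfilled pocket when the nanobody lands. Yours will have spent the night in GABA, and adding the nanobody won't lower the concentration.

You are already using the agonist-first order appropriate for a fully occupied complex, so reserve your usual single session. Screen the four grids, collect on the best, and refine and build into the density as you normally would.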